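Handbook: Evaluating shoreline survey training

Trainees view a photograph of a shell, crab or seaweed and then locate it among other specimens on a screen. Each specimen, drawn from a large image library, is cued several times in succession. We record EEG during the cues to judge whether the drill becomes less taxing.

1. Inspect mastoid-referenced Fz, Cz and Pz traces and a 475–700 ms map, pooling repetitions, because photographs may evoke a frontocentral negativity where a late positive component is expected.
2. If so, score its signed Cz mean separately from the N2 (200–250 ms) and N400 (350–450 ms), which also change with repetition.
3. Interpret rising voltage as that negativity receding, since calling it a growing positivity would wrongly suggest that trainees are straining.
4. Confirm conclusions against search performance, because evidence linking this wave to workload is sparse.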